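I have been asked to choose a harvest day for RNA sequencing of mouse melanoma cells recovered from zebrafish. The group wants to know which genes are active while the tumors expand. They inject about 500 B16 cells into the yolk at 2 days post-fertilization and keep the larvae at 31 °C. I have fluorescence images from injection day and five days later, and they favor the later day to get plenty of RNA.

Yolk grafts can grow, stall, or dwindle, even when the cells flourish elsewhere. B16 can nearly double by day 3 and then collapse, probably through host rejection, so a late harvest might capture only survivors. Labs disagree, so I need our own curve.

I will pilot yolk against perivitelline injections at 31 °C, image daily, and plot summed area × mean intensity relative to day 0. I will schedule the harvest while burden is still climbing. If it never climbs in yolk, I will propose a site where it does.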